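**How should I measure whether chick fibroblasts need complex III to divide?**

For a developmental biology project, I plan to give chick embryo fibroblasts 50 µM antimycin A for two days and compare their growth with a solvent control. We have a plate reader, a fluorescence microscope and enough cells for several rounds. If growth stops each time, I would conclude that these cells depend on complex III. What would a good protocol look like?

**Best answer**

Build it around several lots of antimycin A from different suppliers. In rat H9c2 cardiomyoblasts given 50 µM for 24 to 48 hours, some material suppresses DNA synthesis while other material leaves proliferation largely intact. Whether lots are equivalent in chick fibroblasts is unsettled, so don't assume they are. Rounds run from one vial would share any peculiarity of that vial, however well they agreed.

Here is the cardiomyoblast layout to start from:

1. Seed 5 × 10^4 cells per well in 12-well plates, in DMEM with 10% fetal bovine serum. Take all the serum from one batch, since limited evidence suggests that the batch also affects growth under this drug. Prepare parallel wells for each assay and time point.
2. Take baseline readings after 24 hours.
3. Treat four wells each with matched DMSO, 10 µM rotenone as the arrest control, or 50 µM of each lot. Run them all together.
4. Read MTT at 24 and 48 hours. That signal also reflects metabolism and cell mass, so count DAPI-stained nuclei and label with 10 µM BrdU for the final 30 minutes in parallel wells.
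5. Add Annexin V/7-AAD staining if you are assessing death. Even material that cardiomyoblasts tolerate kills a few of them.
6. Show each lot's result separately, with its supplier and lot number.

If the lots disagree, don't take a vote, because a lone arresting lot might be the one that inhibits complex III most completely. The first thing to try is titrating each against oxygen consumption and testing an unrelated inhibitor such as myxothiazol. If all arrest, try another serum batch and inhibitor. If none does, confirm that respiration is inhibited before claiming tolerance.

For your first round, order, say, three lots and put them side by side in the same serum before writing anything about complex III dependence.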